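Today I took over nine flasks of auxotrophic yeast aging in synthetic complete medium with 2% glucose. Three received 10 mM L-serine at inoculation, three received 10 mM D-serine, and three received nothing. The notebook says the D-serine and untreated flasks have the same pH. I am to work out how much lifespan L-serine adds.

Matching pH tempts me to pool those six flasks as controls. However, 10 mM D-serine can lengthen life without altering acidity, so pooling could inflate my baseline. I expect it to rank below L-serine and above untreated. I will keep the groups separate and report three mean lifespan differences with confidence intervals: L minus untreated for total benefit, D minus untreated for control activity, and L minus D for stereospecific advantage. D-serine is probably inactive at 5 mM, but that evidence is narrow, so I would verify it in our strain.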